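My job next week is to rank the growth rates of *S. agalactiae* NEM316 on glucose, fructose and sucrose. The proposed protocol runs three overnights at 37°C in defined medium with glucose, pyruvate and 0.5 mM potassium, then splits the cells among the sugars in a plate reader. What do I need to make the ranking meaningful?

I need cells that are still wild type. Those overnights enrich NEM316 for mutants of the fatty acid repressor FabT, and I can't count on curves to expose them.

I'll sequence *fabT* from whole cultures on each sugar, plus the stock and matching Todd Hewitt passages. If only defined-medium samples carry mutants, I'll first try Todd Hewitt starters, washed twice in sugar-free medium and put straight into each sugar at OD600 0.05. That fix isn't guaranteed, so I'll compare endpoint traces with the starters before ranking the sugars.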